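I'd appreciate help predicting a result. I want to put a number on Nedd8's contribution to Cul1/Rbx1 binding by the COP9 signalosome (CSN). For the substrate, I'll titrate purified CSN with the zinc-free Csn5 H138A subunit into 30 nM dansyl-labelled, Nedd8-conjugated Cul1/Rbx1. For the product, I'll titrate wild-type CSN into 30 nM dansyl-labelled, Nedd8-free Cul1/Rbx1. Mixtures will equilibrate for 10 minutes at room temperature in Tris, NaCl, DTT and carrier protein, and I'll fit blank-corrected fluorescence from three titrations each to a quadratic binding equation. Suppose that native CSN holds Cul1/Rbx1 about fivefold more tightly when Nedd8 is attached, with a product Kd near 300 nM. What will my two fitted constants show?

On paper we'd expect 60 nM and 300 nM. If both curves looked clean but the ratio were wrong, we'd look at the step that blanks can't check: we changed the enzyme as well as removing Nedd8.

Is H138A just native CSN without cleavage? In resting Csn5, Glu104 of the Ins-1 loop coordinates the zinc and closes the active site. Native CSN spends some of its substrate-binding energy opening that site. Removing the zinc removes the loop's anchor, so the mutant should engage Nedd8 more cheaply. Only about 1.4 kcal/mol gives tenfold tighter binding, which already exceeds our whole fivefold effect and is quite plausible for a lost metal contact.

Tighter binding creates a second problem. With 30 nM labelled protein, a Kd of a few nanomolar gives an almost stoichiometric titration, which even a quadratic fit constrains poorly.

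So we should expect about 300 nM for product, but well below 60 nM for substrate, roughly a few nanomolar and perhaps only an upper limit. The apparent Nedd8 effect would be tens to hundreds of times, overstating the native fivefold. We should titrate H138A against both forms at lower probe concentration, and estimate native substrate affinity by rapid kinetics with wild-type CSN.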